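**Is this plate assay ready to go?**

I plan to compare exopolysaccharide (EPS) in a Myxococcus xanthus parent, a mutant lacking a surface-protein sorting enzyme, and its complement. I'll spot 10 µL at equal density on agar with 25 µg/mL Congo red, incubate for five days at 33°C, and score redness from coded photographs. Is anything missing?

**Best answer**

Your cells must grow in contact with the thing that reports on them. A reporter can burden its host, and that burden then gets recorded as biology. A fluorescent histone used to follow the human cell cycle, for example, can slow that very cycle, possibly by disturbing chromatin.

Your reporter is toxic, and faulty sorting may weaken the envelope that keeps it out. Poorer growth would leave less to stain, so you would underestimate the mutant's EPS.

Routine Congo red doses can inhibit envelope mutants whose EPS is normal. Complementation won't expose this, because it restores dye resistance too. Before you start, add triplicate tenfold dilutions on 1.5% agar with and without dye, and compare the fraction of each strain that survives. Also stain on separate 0.5% agar plates with 50 µg/mL calcofluor white and with 20 µg/mL trypan blue, including an EPS-deficient control. Report reduced EPS only if growth is comparable and several stains are weaker.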